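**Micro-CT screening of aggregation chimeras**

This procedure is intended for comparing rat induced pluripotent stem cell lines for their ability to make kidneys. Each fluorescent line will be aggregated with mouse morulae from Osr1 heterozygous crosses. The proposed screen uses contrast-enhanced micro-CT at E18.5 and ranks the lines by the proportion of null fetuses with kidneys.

Each scan comes from a fetus that took up some share of rat cells and then survived until collection. After blastocyst injection of rat embryonic stem cells, Osr1 nulls form kidneys only above about 30–40% tail chimerism, and embryos with a large rat share do not live beyond E14.5. Aggregated lines may have other limits, but a late screen could rank an effective line last.

1. Collect a few litters per line at E13.5 and one or two at about E15.5, so that losses between those stages become visible.
2. Record heartbeat and take genotyping tissue from every embryo, because a scan gives neither viability nor genotype.
3. Measure the donor fraction in fresh tail by flow cytometry. In injected chimeras, tail reflects kidney contribution better than lung does.
4. Count kidneys, checking small rudiments by dissection. Include non-nulls, since they too occasionally have fewer than two.
5. Plot counts against donor fraction by genotype and age. Retest lines that give only weak chimeras, as their ability to make kidneys remains open.
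6. Rank the lines on E13.5 material, and move the screen later only after finding live rescued nulls at the intended age.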